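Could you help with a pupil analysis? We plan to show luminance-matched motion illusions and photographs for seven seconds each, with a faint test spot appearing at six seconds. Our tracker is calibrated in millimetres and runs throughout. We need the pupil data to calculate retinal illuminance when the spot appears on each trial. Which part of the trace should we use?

Taking one value long after a stimulus starts can be risky, because a quick response may have unwound by then. Illusions, for example, can briefly constrict the pupil within the first second, and late scoring can misrepresent that as plain dilation. But this matters only when the late value is meant to represent the response as a whole. Your calculation needs the actual aperture at six seconds. Any dip that has ended no longer affects it, and any remnant is included in the reading.

Go ahead and leave out the opening seconds. Average absolute diameter over about 100 ms just before the spot, convert it to area in square millimetres, and multiply by luminance in cd/m² to obtain trolands.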